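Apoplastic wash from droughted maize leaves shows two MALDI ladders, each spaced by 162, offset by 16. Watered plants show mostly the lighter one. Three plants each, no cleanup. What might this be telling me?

Most likely you have one series of hexose oligomers, with more potassium in the droughted washes. The 162 spacing is one hexose, and potassium adducts sit 16 above sodium adducts. Without cleanup, their ratio largely follows the salts in the spot. For example, a trisaccharide would give 527 and 543, and a tetrasaccharide 689 and 705.

The quickest test is to respot a droughted sample with about 5 to 10 mM sodium chloride, and a watered one with potassium chloride. If the first shifts toward the lighter ladder and the second toward the heavier one, you have adducts. I'd consider these explanations, in order:

- Drought may have raised potassium relative to sodium in the apoplast. Measure both by flame photometry or ICP, since MALDI ratios are only a rough guide.
- Cells may have leaked during infiltration or centrifugation. Stressed leaves can be more easily damaged, and cell contents are rich in potassium. Compare malate dehydrogenase or glucose-6-phosphate dehydrogenase activity in the washes with that in whole-leaf extract. If the droughted washes show more leakage, infiltrate and spin more gently.
- Less likely, the heavier ladder contains oxidized sugars, since an extra oxygen also adds 16. Pursue this if much of it persists with excess sodium. Accurate mass distinguishes an offset of 15.995 for oxygen from 15.974 for potassium replacing sodium, though you may need a QTOF or Orbitrap. Negative-mode LC-MS/MS is clearest, because deprotonated ions keep the offset only if it comes from oxygen. For 4-linked chains, a cross-ring loss of 136 instead of 120 places that oxygen on the reducing-end hexose.

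For the next run, treat all samples with a little sodium-form cation exchange resin and add an internal standard of a different mass. Avoid mixed-bed resin, which would remove acidic sugars. Three plants per group is enough for a lead, but I'd use five or six and HPAEC-PAD to compare amounts. Include a dilution marker such as indigo carmine, because droughted leaves take up different amounts of infiltration fluid.

The masses won't tell you which hexose polymer you have. Digestion with amyloglucosidase, fructanase or cellulase will narrow that down, and a buffer-only blank will catch maltodextrin contamination.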